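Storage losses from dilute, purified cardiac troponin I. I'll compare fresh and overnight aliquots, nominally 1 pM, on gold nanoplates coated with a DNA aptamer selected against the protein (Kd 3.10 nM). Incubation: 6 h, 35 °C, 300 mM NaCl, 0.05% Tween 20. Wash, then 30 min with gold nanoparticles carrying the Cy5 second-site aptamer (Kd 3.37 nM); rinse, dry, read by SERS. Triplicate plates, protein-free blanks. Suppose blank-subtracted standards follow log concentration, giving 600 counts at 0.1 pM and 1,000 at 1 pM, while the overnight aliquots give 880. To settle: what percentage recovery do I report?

If I follow a troponin I molecule through the night, I find it sticky, without its usual binding partners, and at only about 24 pg/mL. The tube wall could easily capture much of it. If it sticks there, it stays behind when the aliquot is transferred, which is just the loss I want to measure.

Next it spends six hours at 35 °C. Could that erase the difference between fresh and stored protein? Salt and Tween discourage further sticking, but cannot retrieve molecules left in the storage tube. Some protein may deteriorate on the plate, but the standards face the same incubation, so a shared fractional loss cancels. To mislead me, the incubation would have to revive much of the stored protein or selectively destroy it, and I see little reason to expect either.

Then I wonder whether it stays captured. At 1 pM against a 3.10 nM Kd, only roughly 0.03% of aptamers are occupied, and some molecules will leave during the wash and labelling. However, a dense aptamer surface favours rebinding, the nanoparticles can bind multivalently, and the standards already show a usable response across this range. Drying comes after the label is bound, so the protein's condition no longer matters much.

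I can therefore use the curve, remembering that it is logarithmic. The slope is 400 counts per decade, so 880 counts lies 0.30 decades below 1 pM, giving 10^(−0.30) × 1 pM, or 0.50 pM. With fresh aliquots reading 1,000 counts, I would report about 50% recovery of aptamer-detectable troponin I.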